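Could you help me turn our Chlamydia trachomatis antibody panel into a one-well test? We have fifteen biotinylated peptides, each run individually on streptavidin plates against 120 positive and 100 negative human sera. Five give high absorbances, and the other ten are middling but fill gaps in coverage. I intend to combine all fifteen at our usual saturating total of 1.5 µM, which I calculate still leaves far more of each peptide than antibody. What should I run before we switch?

Start with your five strong peptides. A pooled well usually reads lower than the serum's best peptide alone, and the shortfall grows with each addition. Your calculation counts molecules, but spacing probably matters more. With fifteen peptides, only about one neighbor in fifteen is identical, so antibodies are likely to attach by one arm and wash off. Strong peptides generally give up a few points of sensitivity, while middling ones can give up twenty or more. The gaps you filled may reopen.

1. Rank all fifteen by signal size and by how many sera recognize them. Give little credit for positives barely above cutoff.

2. Combine the top five at 0.3 µM each. Ideally they will represent several proteins.

3. Run that pool, any larger candidates, and the individual peptides on the same sera with one conjugate and substrate. Include weak sera and those recognizing just one peptide. Subtract each serum's reading on streptavidin without peptide.

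4. Give every pool its own cutoff from your negatives, at the same specificity, say 98%. A pool's cutoff can rise, which also costs positives.

5. Divide each serum's pooled signal by its highest individual signal to get retention, and summarize weak sera separately. Flag sera whose best signal is below the pool's cutoff divided by typical retention. If the cutoff were 0.2 and retention one half, anything under 0.4 would be vulnerable.

6. Try a sixth peptide, with all six at 0.25 µM. Keep it only if you gain more positives than you lose at matched specificity, and judge further additions likewise.

7. Confirm the final pool on fresh sera against both the separate wells and your best single peptide. If its sensitivity is unacceptable, stay with separate wells or look for stronger epitopes.

Small pools work well in some laboratories and poorly in others, so let your own side-by-side results decide, even for the five.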